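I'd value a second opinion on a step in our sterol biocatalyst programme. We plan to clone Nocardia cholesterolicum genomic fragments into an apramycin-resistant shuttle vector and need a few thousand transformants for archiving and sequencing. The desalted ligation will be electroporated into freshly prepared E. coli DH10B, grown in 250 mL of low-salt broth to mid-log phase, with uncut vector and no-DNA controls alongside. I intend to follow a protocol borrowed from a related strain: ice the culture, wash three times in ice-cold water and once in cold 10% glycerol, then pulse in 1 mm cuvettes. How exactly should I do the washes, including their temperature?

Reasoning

Which organism actually has to survive these washes? It is E. coli DH10B. Nocardia supplies only the DNA, so its waxy envelope and handling needs do not matter here. Cold, low-salt washing is well established for DH10B, and I see no reason to distrust the borrowed protocol.

Could the host reject the inserts while accepting the control vector? Foreign methylation can cause that in some strains. DH10B lacks the main methylation-dependent restriction systems and EcoK restriction, so the risk is small. Some fragments may be toxic, but wash temperature would not change that.

Could selection mislead you? The strain's streptomycin resistance does not protect it from apramycin, and the no-DNA plate checks background. Is arcing likely? Low-salt broth, four washes and a desalted ligation argue against it. A few thousand transformants is also a modest target, and uncut vector will reveal poor competence.

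So how would I do it? I would harvest at an OD600 of about 0.5 and ice the culture for 20 minutes. Chill the bottles, rotor and solutions beforehand, and keep the cells at 0 to 4 °C throughout. Spin at about 4,000 g for 10 to 15 minutes. Wash in 250 mL of sterile ice-cold water, then twice in 125 mL, repeating the spin each time. Resuspend by swirling in a small volume before topping up. Decant promptly, because the pellets loosen as the salt goes.

Next, wash once in 20 mL of ice-cold 10% glycerol, and resuspend in about 0.5 mL of the same. Pulse 25 to 40 microlitres with 1 microlitre of ligation in a chilled cuvette at 1.8 kV, 25 microfarads and 200 ohms. Immediately add 1 mL of SOC and recover for an hour at 37 °C.

I fully expect this to serve your purpose. Keep all four washes ice-cold, as you intended.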